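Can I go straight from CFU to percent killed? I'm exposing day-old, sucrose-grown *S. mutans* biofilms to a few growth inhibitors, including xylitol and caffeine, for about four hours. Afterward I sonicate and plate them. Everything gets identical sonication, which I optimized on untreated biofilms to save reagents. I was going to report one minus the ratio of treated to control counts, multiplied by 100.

That percentage would probably overstate killing, because a clump of living cells counts as one survivor. Your inhibitors can make biofilms withstand sonication within four hours, seemingly through a stress-induced lectin that grips the matrix. Identical sonication therefore doesn't guarantee identical separation.

Redo the optimization with treated samples, trying one, two, three and four times your current duration. Use the briefest setting that clears clumps from the hardest sample on everything, and make sure it doesn't lower control counts. The counting bias is inferred, so look at your suspensions under a microscope before plating.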